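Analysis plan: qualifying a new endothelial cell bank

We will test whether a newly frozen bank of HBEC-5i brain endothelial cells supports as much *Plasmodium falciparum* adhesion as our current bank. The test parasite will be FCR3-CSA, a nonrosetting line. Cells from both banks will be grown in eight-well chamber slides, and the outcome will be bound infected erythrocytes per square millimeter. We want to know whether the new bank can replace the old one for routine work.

The usual first choice is to incubate mature trophozoites with the monolayer for an hour, wash and count. That assay can mislead with a rosetting parasite. IT/R29 appears almost nonadherent in it, yet binds HBEC-5i roughly eight times as much when added as rings, left overnight and washed by gravity. Laboratories differ in what they get from that change, so a rosetting line would call for our own comparison of both starts.

FCR3-CSA does not rosette, however. It binds strongly within an hour and gains nothing clear from overnight coculture, so the procedure will be as follows.

1. We will grow both banks to matching confluence, above 70%, with three wells per bank for each condition.
2. We will confirm by smear that the parasites are mature trophozoites and prepare one suspension, so that parasitemia, hematocrit and medium are identical for both banks.
3. We will add equal volumes to the test wells, give separate wells a matched nonbinding parasite control, and incubate for one hour at 37°C.
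4. We will wash all slides identically, check that the control wells have cleared, and then fix and stain with Giemsa.
5. A reader unaware of bank identity will count ten fields per well and convert the counts to cells per square millimeter.
6. We will repeat the assay on three separate days, treating each day as one replicate.

For each day, we will subtract each bank's control count from its FCR3-CSA count and divide the new bank's value by the old bank's. We will report these ratios and their spread against an acceptance range fixed beforehand. The decision to adopt the new bank will rest on the standard one-hour assay, with no overnight arm.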